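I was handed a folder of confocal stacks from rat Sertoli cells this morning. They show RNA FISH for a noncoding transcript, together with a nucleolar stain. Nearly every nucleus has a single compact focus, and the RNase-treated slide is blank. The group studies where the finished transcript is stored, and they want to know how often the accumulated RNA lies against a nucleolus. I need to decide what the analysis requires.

One focus per nucleus makes me pause, because it is so easily read as the expressed allele. RNA can pile up well away from its gene and still look sharp and bright. If I were being asked where the active copy sits, or which genes it touches, I would need DNA FISH in the same nuclei to show that focus and locus coincide.

But the question here is where the transcript is stored. The probe detects the very molecule they want located, and the spot is not standing in for a gene. Even a focus far from both alleles would be a correct observation. These stacks are enough.

I will segment foci and nucleoli in 3D, convert voxel coordinates to micrometres, and take the shortest distance from each focus's surface to a nucleolar surface. I will fix the contact cutoff from our resolution before scoring, then report the distribution and the fraction in contact for each culture. The figure axis will read "Distance from RNA focus to nucleolus". I can start segmenting this afternoon.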